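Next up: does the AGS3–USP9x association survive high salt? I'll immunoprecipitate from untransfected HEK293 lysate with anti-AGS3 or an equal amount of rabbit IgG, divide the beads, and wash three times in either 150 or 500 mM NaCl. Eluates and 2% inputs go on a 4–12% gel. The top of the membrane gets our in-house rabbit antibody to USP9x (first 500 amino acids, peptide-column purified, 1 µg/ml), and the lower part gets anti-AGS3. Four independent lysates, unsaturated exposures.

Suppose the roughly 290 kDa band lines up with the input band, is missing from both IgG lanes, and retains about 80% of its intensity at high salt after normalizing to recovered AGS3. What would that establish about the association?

If the conclusion proved wrong despite clean controls, the likeliest source would be the capture step. Rabbit IgG reports sticking to beads and immunoglobulin, but cannot show whether anti-AGS3 itself recognizes USP9x or another protein carrying it. Such binding could survive 500 mM NaCl. To explain the result, however, it would have to supply most of the band, and nothing described suggests that degree of cross-reactivity. AGS3 and USP9x are unrelated proteins, making direct recognition unlikely. An AGS3-depleted lysate would test this if the antibody's specificity were in doubt.

The next possibility is a misidentified band. An antibody against the first 500 residues of USP9x could recognize the closely related USP9Y, which is almost the same size, and neither peptide purification nor alignment with the input would exclude that. However, USP9Y is encoded on the Y chromosome, and HEK293 cells are of female origin and lack one. USP9x is therefore the reasonable assignment.

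Normalization could also mislead if the rabbit heavy chain contributed to the AGS3 signal. Under ordinary reducing conditions it runs near 50 kDa, well resolved on this gel from AGS3 at roughly 75 kDa, and interference would show in the IgG lanes. Dividing one batch of beads also gives both washes the same starting material.

The result would therefore support the straightforward reading: endogenous USP9x co-immunoprecipitates with AGS3, and the association is largely resistant to three 500 mM NaCl washes, with about 80% retained relative to 150 mM. This describes the survival of preformed complexes over the duration of the washes. It does not establish direct binding, an affinity or a hydrophobic interface, since a bridging partner or slow dissociation could give the same retention.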